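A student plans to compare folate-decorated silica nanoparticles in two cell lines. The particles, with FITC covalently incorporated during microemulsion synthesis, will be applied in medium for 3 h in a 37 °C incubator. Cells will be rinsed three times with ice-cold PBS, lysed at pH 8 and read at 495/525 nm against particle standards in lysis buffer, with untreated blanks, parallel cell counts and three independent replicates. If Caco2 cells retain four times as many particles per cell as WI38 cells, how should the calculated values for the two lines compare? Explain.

The calculated number of particles per cell should be about four times as high for Caco2 as for WI38.

Each particle carries, on average, the same amount of fluorescein, so within the linear range of the standards, fluorescence is proportional to particle concentration. The cold rinses remove free particles and halt further endocytosis. Subtracting the untreated blank for each line removes its autofluorescence, and the standard curve converts the remaining signal into an amount of particles. Dividing by the cell count then corrects for any difference in cell number between the wells.

Fluorescein responds strongly to pH and is dim in acidic endosomes, but lysis at pH 8 puts both samples and the standards under the same conditions, with the dye in its bright form.

Could the label fade during three hours in warm medium? To distort the ratio, a substantial fraction would have to be lost, and to a different extent in the two lines. Fading is driven mainly by light, and an incubator is dark. The dye is also covalently held in the silica, and three hours at 37 °C is mild treatment for it. Any small loss in the medium would affect both lines alike and cancel in the comparison. For example, if both lost 5% of their signal, the ratio would be 3.8 to 0.95, which is still four.

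The student should therefore find a Caco2 to WI38 ratio close to 4:1, with some scatter among the three replicates. The values represent all particles retained by the cells, whether internalised or firmly bound to the surface.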